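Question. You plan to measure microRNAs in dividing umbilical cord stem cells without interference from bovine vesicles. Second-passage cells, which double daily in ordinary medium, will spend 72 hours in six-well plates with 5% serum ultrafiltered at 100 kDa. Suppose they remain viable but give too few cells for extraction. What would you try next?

Model answer. Senescence is the obvious suspect, but these are young cultures that otherwise divide briskly. The informative change is that one component of a rich mixture is being removed by size. Such a step also withdraws other large components, along with small ones bound to them.

Serum filtered this way loses most of its protein, growth factors included. The cells can survive while scarcely multiplying, so pooling more wells might supply enough RNA but give a profile of stalled cells.

Doubling the serum is unreliable, since 100 kDa filtrate can slow these cells even at 10%. I would change to PEG precipitation, which removes a similar share of particles and spares around four times as much protein. Mix four volumes of serum with one of 50% PEG 6000, hold overnight at 4°C, and centrifuge at 1,500 × g for 30 minutes. Use the sterile-filtered supernatant at 5%. As support comes from a single cell type, compare 72-hour growth with untreated serum, and profile a PEG-only control.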